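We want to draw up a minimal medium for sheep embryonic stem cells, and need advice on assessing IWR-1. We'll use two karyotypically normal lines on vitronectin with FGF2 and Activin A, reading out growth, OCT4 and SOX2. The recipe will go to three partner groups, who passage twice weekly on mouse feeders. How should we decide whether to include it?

Chromosomal abnormalities can loosen a line's requirements, but your normal karyotypes ease that concern. More important is that you will judge an ingredient in one environment and prescribe for another. Protection looks superfluous wherever the threat is slight. Grey mould lacking antioxidant genes infects detached tomato leaves nearly normally but falters on other hosts, possibly because those fight back harder.

IWR-1 protects against WNT signalling, and vitronectin may be your gentle host. You could send your partners a recipe that fails on their feeders.

Bovine cells need IWR-1 on feeders, which probably release WNT, but can keep both markers without it under your conditions unless WNT is stimulated. Even the cattle results vary between laboratories, so for sheep this is a suspicion to test. Carry each line for four to five passages with IWR-1, the WNT activator CHIR99021, both, or neither. Start from the bovine doses, 2.5 and 3 µM respectively. Marker loss confined to the activator-only arm would indicate a conditional need. Also withdraw IWR-1 on your partners' feeders, and leave it in their recipe unless that test supports removal.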